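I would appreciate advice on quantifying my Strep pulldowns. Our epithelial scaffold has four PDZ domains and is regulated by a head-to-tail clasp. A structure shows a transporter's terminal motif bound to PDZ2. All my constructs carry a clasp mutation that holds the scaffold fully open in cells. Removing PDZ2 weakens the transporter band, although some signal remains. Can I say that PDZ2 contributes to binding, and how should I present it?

Yes, provided the decrease is reproducible. Deletions become misleading when the starting protein is closed, because they can expose spare sites that outweigh the lost one. Your constructs are already fully open, so the reference is unmasked and the ordinary interpretation holds.

Measure transporter per unit of captured scaffold in at least three independent experiments, and plot both constructs beside the tag-only control. Report a consistent drop as evidence that PDZ2 contributes. Any remainder above background may reflect binding elsewhere on the scaffold.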